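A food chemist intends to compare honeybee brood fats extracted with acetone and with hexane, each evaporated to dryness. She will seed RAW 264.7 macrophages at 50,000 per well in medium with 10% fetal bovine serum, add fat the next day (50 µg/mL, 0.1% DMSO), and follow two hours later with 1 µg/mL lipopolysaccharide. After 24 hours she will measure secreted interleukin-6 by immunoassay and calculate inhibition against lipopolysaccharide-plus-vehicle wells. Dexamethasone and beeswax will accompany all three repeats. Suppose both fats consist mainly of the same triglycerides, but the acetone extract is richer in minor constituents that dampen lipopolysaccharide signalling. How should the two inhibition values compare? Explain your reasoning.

The first place you could lose the difference is between the extract and the cells. Drying removes both solvents and some volatiles, but should retain constituents such as sterols, free fatty acids and phenolics. Your final dose implies a 50 mg/mL stock in DMSO, where triglycerides may not dissolve fully. However, the more polar constituents favoured by acetone should enter DMSO readily, so what gets left behind is mainly the shared bulk fat. In the well, some active material will partition into droplets, bind serum albumin or stick to plastic. That lowers the free dose, but both extracts have similar triglycerides and meet the same serum and surfaces. Erasing the ranking would require nearly complete loss from both or strongly preferential loss from the acetone extract, and neither is likely with evenly dispersed stocks.

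Next, the constituents have two hours to act before a strong lipopolysaccharide challenge. A dose of 1 µg/mL could overwhelm a weak competitor at the receptor, but downstream inhibition generally remains measurable, and dexamethasone will show that the response can be suppressed. Any endotoxin brought in with the fats should be small beside that challenge.

Finally, interleukin-6 accumulates in the medium and reaches the immunoassay. Cell loss could imitate inhibition, but it would have to be substantial and differ between extracts, which is unlikely with 50 µg/mL of mostly triglyceride in 10% serum. A viability reading on the same wells would check this. So little fat should scarcely affect cytokine recovery or detection once supernatants are diluted into range.

You should therefore expect the acetone extract to give lower interleukin-6 and the higher percentage inhibition against lipopolysaccharide-plus-vehicle wells. The shared triglycerides should contribute similarly to both values, leaving the minor constituents to make the difference. The size of the gap depends on their potency and enrichment, and the hexane extract may still inhibit somewhat.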